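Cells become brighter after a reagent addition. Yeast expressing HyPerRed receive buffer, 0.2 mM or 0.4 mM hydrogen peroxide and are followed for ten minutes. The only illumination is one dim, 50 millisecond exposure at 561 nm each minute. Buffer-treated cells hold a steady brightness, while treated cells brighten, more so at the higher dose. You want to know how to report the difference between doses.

Read the brightening as a peroxide response and use ordinary baseline normalization.

HyPerRed traces can mislead when strong blue light falls on the cells continuously for minutes. Bleaching can then outrun oxidation, and the signal has to be recovered by dividing by a matched, peroxide-insensitive C199S control. Here the cells receive only brief, dim imaging exposures, and the steady buffer trace shows no appreciable fading. No bleaching correction is needed.

Subtract background and take each cell's median fluorescence in every frame. Calculate f(t) = F(t)/F(before addition), then plot the mean and its uncertainty for buffer and both doses. Compare per-cell values between conditions at a common time point, using a Mann–Whitney test if a few bright cells skew the distribution. Repeat with independent cultures to confirm the order.

Report that the larger rise reflects greater sensor oxidation at the higher dose. Give the values as relative changes, since they are not intracellular concentrations. The sensor can brighten only about twofold, so doubling the dose need not double the response.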